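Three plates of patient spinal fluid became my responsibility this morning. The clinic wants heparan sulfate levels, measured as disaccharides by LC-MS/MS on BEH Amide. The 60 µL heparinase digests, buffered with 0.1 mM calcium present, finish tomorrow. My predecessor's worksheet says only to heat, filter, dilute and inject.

A rushed run could overstate the later patients' levels as isomer peaks merge. Calcium-containing digests reportedly wear down this column's separation quickly, and neither heating nor ultrafiltration removes free calcium. To protect it, I will add 6.7 µL of 25 mM EDTA to each completed digest, calibrators too, reaching 2.5 mM before heating. My filters must be regenerated cellulose, because polyethersulfone and polypropylene plates can bleed PEG-like contaminants. Since the evidence is anecdotal, I will compare a pooled control's resolution across all three plates.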